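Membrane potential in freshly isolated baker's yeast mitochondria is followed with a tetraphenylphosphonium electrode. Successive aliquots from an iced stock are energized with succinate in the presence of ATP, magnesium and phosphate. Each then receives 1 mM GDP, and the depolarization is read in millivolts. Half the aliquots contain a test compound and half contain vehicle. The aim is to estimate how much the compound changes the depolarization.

Record an untreated first GDP trace separately, then, starting 15–30 minutes later, repeat vehicle traces until two consecutive depolarizations agree.

This follows because the first response, F, can exceed 20 mV, while later ones hold near P, about 4 mV. A group of n traces containing the first averages P + (F − P)/n. With three traces, the bias is about 6 mV, exceeding P itself. Reordering merely moves it between groups.

Compare treatments in balanced order on the plateau. Evidence comes from one laboratory and strain, so recheck vehicle at the end.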